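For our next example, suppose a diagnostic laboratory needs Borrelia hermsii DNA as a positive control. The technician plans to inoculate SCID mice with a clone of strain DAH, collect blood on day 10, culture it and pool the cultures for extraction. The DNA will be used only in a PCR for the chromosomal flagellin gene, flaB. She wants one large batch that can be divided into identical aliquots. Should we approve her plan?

A hasty verdict would reject perfectly good DNA for lacking a kind of purity that this assay never uses. You may remember that B. hermsii switches its variable major protein even where there is no antibody. After a large dose of DAH, most day-10 blood cultures from SCID mice contain switched variants alongside the founder. If she needed antigen of one serotype, we would have her type the inoculum and the early and late blood, before and after culture, and only then choose a harvest day.

But look at her target. Switching is gene conversion at an expression site on a plasmid, and flaB lies on the chromosome. A switched cell supplies the same flaB template as its parent. That holds whether the variant was present in the inoculum, appeared in the animal or arose in the tube. Changing the proportions of serotypes therefore changes nothing that her primers see.

So the work follows the ordinary steps. First, she collects the blood on day 10 and cultures it as planned. Second, she examines each culture for healthy spirochetes and discards any that are contaminated with other microbes. Third, she pools the cultures, pellets and washes the cells, and extracts the DNA, carrying a blank through the extraction. Fourth, she measures the DNA concentration and runs a dilution series in the flaB assay, beside the extraction blank and a no-template control. Fifth, provided both negative controls stay negative, she picks a dilution that amplifies reliably and freezes single-use aliquots, labeled with the species, strain and intended assay.

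Serotyping would alter none of those decisions, and an earlier bleed would give her no better template. We approve the day-10 harvest and let her pool the cultures.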